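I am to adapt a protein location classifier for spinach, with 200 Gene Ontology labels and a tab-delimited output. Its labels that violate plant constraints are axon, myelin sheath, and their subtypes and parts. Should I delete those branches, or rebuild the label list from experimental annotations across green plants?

Deleting branches means rejecting things by rule without looking at them, which can lose real cases that break the expected pattern. I think of prion protein on steel, which can survive digestion without the size shift that a standard test demands.

But that failure needs real cases among the rejects. In plant process annotation there are some, since root cell fate terms can lie below an epidermis term defined around animals. There I would build upward from plant evidence.

My rejects are all nerve structures or pieces of them, and spinach has no nerves. No true spinach location can be among them. I will delete the two branches, keep the remaining labels, record the ontology release, and run the classifier as usual.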